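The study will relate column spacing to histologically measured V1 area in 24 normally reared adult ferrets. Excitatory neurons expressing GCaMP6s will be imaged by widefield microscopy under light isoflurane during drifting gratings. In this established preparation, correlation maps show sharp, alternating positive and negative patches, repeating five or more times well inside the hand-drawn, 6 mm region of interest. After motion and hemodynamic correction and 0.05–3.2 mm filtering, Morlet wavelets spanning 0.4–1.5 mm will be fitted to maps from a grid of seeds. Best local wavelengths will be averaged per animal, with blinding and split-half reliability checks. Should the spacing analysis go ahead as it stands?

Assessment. The analysis assumes that the fitted wavelength reflects cortical organization. Spatial filtering can create alternating patches from noise, particularly when the passband is narrow and centered near the reported period. Here the band spans a factor of 64, and the expected ferret spacing of roughly 0.8 to 1 mm lies far from both cutoffs. Removing broad fluctuations could produce a shallow negative surround, but it would not generate five sharp repeats. Vascular signals are similarly unconvincing as a source, because they follow branching vessels, have been corrected for, and would not ordinarily form a regular patchwork.

A second consideration is whether the measurement window could manufacture a relationship with V1 area. If larger brains received larger outlines, and boundaries truncated the wavelets, estimated spacing might track size artificially. However, the region is 6 mm across and the pattern repeats well inside it, leaving several cycles to support local fits. Five repeats within that width also imply a period of about 1.2 mm or less, beneath the 1.5 mm search limit, while the lower limit is about half the expected spacing. Area comes independently from histology, and blinding protects the hand drawing.

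Gratings and anesthesia also shape correlations. Gratings coactivate domains with similar orientation preference, but the distance between those domains is the quantity of interest. Isoflurane depth and indicator expression should mainly alter response strength, and light scattering blurs patches with little displacement of their centers. With sharply resolved maps, none is likely to move the best wavelength materially.

Finally, spacing varies within an animal, and maps from neighboring seeds share information. Averaging to one value per ferret avoids treating seeds as independent replicates, while the split-half checks will show whether measurement noise is small relative to differences among the 24 animals.

There are strong grounds to expect these estimates to represent real column spacing, with no identified bias large enough to undermine the comparison. The analysis should proceed unchanged.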